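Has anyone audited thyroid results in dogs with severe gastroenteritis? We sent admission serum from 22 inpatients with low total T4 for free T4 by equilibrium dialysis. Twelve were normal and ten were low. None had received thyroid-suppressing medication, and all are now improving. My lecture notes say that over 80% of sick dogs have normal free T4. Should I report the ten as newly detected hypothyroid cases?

No. Illness alone can lower both hormones, so repeat the tests once the dogs have recovered, two to four weeks after they go home. Your lecture figure is boosted by dogs whose total T4 is normal. When total T4 is low, normal dialysis results can run from 41% to 97% in euthyroid patients, and your 55% fits. Evidence is scant and inconsistent, with no established explanation, and testing conditions can make a large difference. Check your result against your own laboratory's figures for sick euthyroid dogs with low total T4.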